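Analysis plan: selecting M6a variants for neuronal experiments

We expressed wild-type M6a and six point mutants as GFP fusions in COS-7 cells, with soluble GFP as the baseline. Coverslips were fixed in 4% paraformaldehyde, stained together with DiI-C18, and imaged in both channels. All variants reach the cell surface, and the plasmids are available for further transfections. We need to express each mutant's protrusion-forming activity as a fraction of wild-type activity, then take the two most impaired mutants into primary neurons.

The natural first analysis is to trace DiI in every group. However, M6a induces tubules only 100–200 nm wide, which DiI can fill poorly. Identical staining can therefore lower counts and lengths most for active constructs, blurring the differences that determine our selection. We will proceed as follows.

1. We will trace each construct's own GFP signal. We will replace soluble GFP, which marks these cytoplasm-poor tubules badly, with a GFP-tagged membrane protein that reaches the surface without inducing tubules. All constructs will be repeated alongside it.

2. We will compare GFP counts and lengths live and after fixation in every group. Fixation can shorten protrusions or remove about half, although the loss for M6a is unknown. If either measure falls, all groups will be measured live with fast, gentle imaging.

3. If a shared stain is needed, we will switch to red-tagged constructs and NBD-C6-sphingomyelin, which reaches tips better but overlaps GFP. Provided step 2 permits fixation, we will fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent.

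4. Because the staining evidence is qualitative, we will validate any stain by tracing both channels independently in the same cells, especially the longest tubules. Detection is stain count divided by tag count. Coverage is stained length divided by tagged length for matched tubules. If either falls below one by more than repeat-tracing error, we will reject the stain. This cannot replace step 2, since fixation losses affect both channels.

5. We will count protrusions longer than 5 µm in about 30 cells per construct, scoring detached fragments separately.

6. Using mean counts per cell, we will calculate activity as (mutant − control) / (wild type − control) and advance the two lowest mutants.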